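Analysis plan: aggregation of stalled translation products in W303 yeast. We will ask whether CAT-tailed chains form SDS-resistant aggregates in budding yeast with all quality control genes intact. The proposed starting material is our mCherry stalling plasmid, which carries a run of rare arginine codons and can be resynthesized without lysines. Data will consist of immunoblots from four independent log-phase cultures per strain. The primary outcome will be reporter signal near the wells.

Reporter selection. Lysine removal permits tailing without guaranteeing visible aggregates. Similarly stalled lysine-free GFP shows none in plain extracts, and mCherry is an open case. We will therefore also build triple-HA Protein A ZZ, followed by a hammerhead ribozyme and in-frame GFP without an intervening stop. All lysines will become yeast-preferred arginine codons, and junctions will be lysine-free. Limited evidence, from migration alone, indicates that this design aggregates. Because the responsible feature is unknown, we will copy it whole.

Samples. Lysates will be cleared for five minutes at 1,000 g, boiled in SDS and blotted up to the wells. Each candidate will run beside lysine-containing and stop-before-stall versions in wild-type and rqc2Δ backgrounds. If an ordinary stalling reporter shows no aggregates in ltn1Δ cells, we will correct extraction or transfer first.

Scoring. Neither the tail smear just above the monomer position nor a discrete full-length fusion will count as aggregate.

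Decision. Only a reporter giving a smear near the wells that disappears without RQC2 will enter the primary analysis.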